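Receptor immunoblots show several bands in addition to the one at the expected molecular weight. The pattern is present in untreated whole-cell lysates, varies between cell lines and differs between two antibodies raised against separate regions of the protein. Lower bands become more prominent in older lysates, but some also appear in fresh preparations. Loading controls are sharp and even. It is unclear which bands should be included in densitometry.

Quantify only bands shown to be the receptor, which provisionally means the expected-size band, provided both antibodies detect it. The pattern most likely reflects proteolysis plus antibody cross-reactivity, possibly with real receptor variants. Sharp loading controls do not exclude degradation, since those proteins are comparatively stable.

Lower bands that grow with storage are probably fragments and should be excluded. Cleavage can also occur during harvest, so compare the usual preparation with cells lysed directly in hot SDS buffer. Bands that disappear were generated after lysis. For routine work, lyse on ice with fresh protease inhibitors and store single-use aliquots at −80 °C. If this is a multipass membrane receptor, use SDS buffer at 37 °C for 30 minutes instead, because boiling can aggregate it.

The decisive test for cross-reactivity is a knockout or siRNA knockdown (48 to 72 hours), run beside control lysate and probed with both antibodies. Bands that fade are receptor-derived, while unchanged bands are probably nonspecific. A receptor-negative cell line is a quicker but weaker substitute, and a secondary-only strip reveals detection background. Peptide blocking is insufficient because it also removes cross-reactive binding.

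Specific bands that survive rapid lysis may be isoforms, processed forms or glycoforms. A truncated form can lack one epitope, so recognition by only one antibody does not disqualify it. Compare the sizes and epitope positions with annotated isoforms. For a cell-surface receptor, PNGase F treatment should collapse N-glycosylated forms toward the core size, and the mature receptor may prove to run well above its predicted mass.

For densitometry, use fresh lysates, one validated antibody and exposures within the linear range, normalizing to total protein. Measure validated forms separately, summing them only when the question concerns total receptor, and apply the same rule to every lane. If the identity of an important band remains uncertain, immunoprecipitation followed by mass spectrometry is the fallback.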